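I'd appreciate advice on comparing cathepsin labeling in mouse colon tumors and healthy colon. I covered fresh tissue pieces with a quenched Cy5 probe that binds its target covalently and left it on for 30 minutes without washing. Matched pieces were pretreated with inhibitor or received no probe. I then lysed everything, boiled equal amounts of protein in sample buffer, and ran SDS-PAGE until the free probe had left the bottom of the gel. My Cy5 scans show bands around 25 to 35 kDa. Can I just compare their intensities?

Yes, ordinary band densitometry is appropriate. Residual glow from intact quenched probe causes trouble when unwashed tissue is imaged directly, because intact and activated molecules then share the same pixels. That situation can call for a separate spectral reference for each. In your experiment, free probe ran off the gel before the scan. The probe signal in your bands comes from dye attached to protein, so one Cy5 channel is enough.

1. Work from raw scans acquired with identical settings. If any band is saturated, rescan at lower gain. A dilution series of your brightest lysate will show whether the response is linear.

2. Draw equally sized boxes around corresponding bands in every lane. Measure the integrated intensity of each box and of a nearby empty area of the same size.

3. After the fluorescence scan, stain the gel for total protein and measure each lane to correct for loading.

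4. Calculate labeling as (band intensity − local background) / total lane protein signal. If the samples span several gels, include a common reference lysate on each and express the values relative to it.

5. Inspect the lanes that received no probe. Any band appearing there is fluorescence from the sample itself and should not be credited to labeling.

6. Check that inhibitor pretreatment weakens the bands you are counting. This supports dependence on enzyme activity. To assign a band to a particular cathepsin, confirm it by immunoprecipitation, since size alone is not decisive.

7. Average replicate pieces within each mouse, and then compare tumor with healthy colon, pairing samples that came from the same animal.

Report the result as relative labeling of active cathepsins during the 30-minute incubation. Keep tissue size and probe volume consistent in later runs, because access to the enzyme also affects how much becomes labeled.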